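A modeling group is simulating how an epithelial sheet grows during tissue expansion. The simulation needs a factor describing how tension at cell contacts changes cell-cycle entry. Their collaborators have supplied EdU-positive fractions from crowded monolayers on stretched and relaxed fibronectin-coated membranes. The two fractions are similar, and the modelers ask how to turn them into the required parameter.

Stretch loads junctions but can also activate growth-promoting focal adhesion kinase (FAK), even without obvious focal adhesions. Assuming their effects multiply, the stretched-to-relaxed EdU ratio is R = J × F, where J is the junctional factor and F is FAK's. Thus R ≈ 1 cannot establish J ≈ 1.

Inhibiting FAK in both arms, from two hours before stretch onward, makes F ≈ 1, leaving R ≈ J. Use that ratio, provided α-catenin knockdown under the same inhibition returns it toward one. Cancellation is not seen consistently across laboratories, so verify that stretch raises FAK phosphorylation and inhibition prevents it.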